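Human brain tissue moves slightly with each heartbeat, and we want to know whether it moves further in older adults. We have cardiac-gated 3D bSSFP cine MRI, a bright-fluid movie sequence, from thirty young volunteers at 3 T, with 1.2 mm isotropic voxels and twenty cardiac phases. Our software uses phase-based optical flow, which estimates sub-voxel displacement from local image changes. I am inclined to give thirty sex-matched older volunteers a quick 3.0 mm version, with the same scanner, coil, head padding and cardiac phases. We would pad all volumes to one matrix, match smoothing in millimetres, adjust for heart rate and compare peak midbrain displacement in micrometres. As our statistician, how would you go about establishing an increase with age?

Midbrain tissue moves roughly 100 to 200 micrometres per heartbeat, so a plausible age effect of 20 percent would be about 30 micrometres. If people vary with a standard deviation of 40, thirty per group gives a standard error near 10. That is workable, provided any systematic difference between the measurements stays well below 30.

A 150 micrometre shift is an eighth of a 1.2 mm voxel but only a twentieth of a 3.0 mm voxel, and my whole age effect is a hundredth of the larger one. Coarse voxels hold about sixteen times the volume, which helps signal, so noise alone isn't my objection. The trouble is what they contain. The midbrain is around 25 mm across, or eight coarse voxels, with bright fluid around it and an aqueduct just 1 to 2 mm wide inside. Optical flow relies on edges, and at 3.0 mm those edges mix tissue with pulsating fluid whose brightness changes can read as motion. Blurring can also suppress real movement. A 20 percent bias either way seems entirely plausible, and would equal the effect sought.

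Could processing remove it? Padding restores no missing detail, and matched smoothing cannot undo mixing that happened before displacement was estimated. Regression is helpless because every older person would have coarse voxels and every younger person fine ones. Degrading the young scans would come closer, but older brains have wider fluid spaces, so contamination could still differ with age.

Heart rate concerns me less. Twenty phases sample every 40 to 50 milliseconds at ordinary rates, similarly in both groups, and adjustment is already planned.

I would scan the older volunteers with the identical 1.2 mm protocol, since I am confident the quick version risks creating or hiding the difference. With longer scans, I would apply one age-blind head-motion exclusion rule to both groups. Then I would regress peak displacement on age group, sex and heart rate, reporting the age difference with its confidence interval.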